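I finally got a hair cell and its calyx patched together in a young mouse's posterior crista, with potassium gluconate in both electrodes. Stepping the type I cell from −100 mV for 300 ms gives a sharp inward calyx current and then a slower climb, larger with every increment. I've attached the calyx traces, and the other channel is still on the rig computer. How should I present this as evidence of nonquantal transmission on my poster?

Retrieve the unsubtracted hair cell channel for those same sweeps before claiming transmission. If that seal failed, your steps could have driven pipette K+ onto the calyx and produced this very pattern. Require membrane capacity transients on small steps, voltage-gated activation with tails on large ones, and holding voltage over holding current above roughly 100 MΩ. Then check the calyx. Symmetric on/off jumps, or a slow time constant within about 10% of its own +10 mV step response, suggest artifact. Present only intact sweeps, showing both channels together.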